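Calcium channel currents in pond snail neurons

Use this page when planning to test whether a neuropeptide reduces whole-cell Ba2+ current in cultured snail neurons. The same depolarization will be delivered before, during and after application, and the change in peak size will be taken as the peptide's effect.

1. Repeat the step without peptide, because peaks that fade unaided can mimic inhibition.
2. If they fade, compare runs with and without 50 ms at -200 mV before every step. Try only a few cells initially, since this can break seals.

Will it work? For Trichoplax CaV2 in HEK-293T cells, where 60 s rests fail, it reliably steadies Ba2+ current, though below its initial size without the prepulse. In snail neurons it is merely worth testing. Keep it if the peaks stop falling with pulse number.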